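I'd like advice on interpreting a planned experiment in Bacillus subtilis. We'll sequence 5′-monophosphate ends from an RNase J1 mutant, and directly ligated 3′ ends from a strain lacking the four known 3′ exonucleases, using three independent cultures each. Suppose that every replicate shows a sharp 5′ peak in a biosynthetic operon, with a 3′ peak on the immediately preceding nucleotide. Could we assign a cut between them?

Random breakage is the common worry, but it would hardly favour one bond in every culture of two strains.

A subtler issue is that your method sees only one end chemistry, so it can miss an original product and display a processed descendant. Without J1, ends that start as 5′-hydroxyls can lose two nucleotides to an unidentified activity and emerge as monophosphates. The peak then lies two nucleotides beyond the real cut.

That route would leave a gap between the fragments, and an upstream phosphate that blocks direct ligation. Your ends would abut, and both would ligate as they are. This is the signature of an untrimmed cut, such as RNase Y or III makes. So yes, read the tracks at face value. Assign the cut between those nucleotides, and number the 5′ peak +1, with no offset.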